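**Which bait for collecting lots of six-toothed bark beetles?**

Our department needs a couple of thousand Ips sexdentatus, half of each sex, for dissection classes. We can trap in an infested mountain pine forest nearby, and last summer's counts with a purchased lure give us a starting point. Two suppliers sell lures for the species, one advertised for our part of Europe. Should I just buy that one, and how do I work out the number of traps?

**Best answer**

Find out what the beetles in your forest emit before committing to either product. Pheromone production can differ among populations, and a regional label doesn't guarantee a match. Comparing only the two products could leave you with the better of two poor baits.

Spruce beetle shows what is at stake. Its standard lures contain frontalin, yet in New Brunswick a blend reflecting local production (MCOL, seudenol and spruce terpenes, with no frontalin) can bring in several times more. That evidence is limited, and neither the recipe nor the gain carries over to Ips. Here is how to check yours.

1. Look for pheromone profiles from your population, or ask a chemical ecology lab to measure them. In Ips, sample males boring into host material.
2. Build candidates from those profiles. This is the decisive step, so don't keep an ingredient just because it is famous. Make otherwise identical versions with and without the classic component to learn whether it helps.
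3. Add both commercial lures as treatments, and give every trap the same host terpenes.
4. Randomize all treatments within each block. Ten blocks of twelve-unit funnel traps, spaced 15 m or more in infested mature pine, is a sensible start.
5. Add up catches per trap by species and sex. If a cup spills, exclude that date throughout its block to keep the comparison fair.
6. Fit count ~ lure + (1 | block) as a Poisson mixed model. Check overdispersion, use a likelihood ratio test for lure, and compare pairs with Tukey adjustment.
7. Inspect the bycatch, since changing the blend can change how many related beetles and predators you collect.

Finally, calculate traps needed as 1,000 divided by the seasonal per-trap catch of the scarcer sex. If that exceeds what you can service, allow a second season. Retest if you move to another region.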